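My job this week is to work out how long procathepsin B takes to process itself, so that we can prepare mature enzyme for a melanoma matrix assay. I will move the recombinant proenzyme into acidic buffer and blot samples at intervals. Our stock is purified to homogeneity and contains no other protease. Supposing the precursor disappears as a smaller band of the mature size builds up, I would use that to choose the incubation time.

I will start the time course by diluting the proenzyme into pH 4.5 acetate buffer with reducing agent at 37 °C, and read the shift to the mature band as self-processing.

That reading would be unsafe in a cell lysate. When the calpain-3 variant hMp84 is overexpressed in melanoma cells, even its inactive mutant gives fragments, probably through other proteases. My stock contains no other protease, and the reaction involves neither cells nor extraction, so cathepsin B is the only enzyme available to make the cut.

I will take a sample at time zero and equal volumes at intervals over several hours, heating each in SDS sample buffer to stop it. I will run them on one gel and probe with an antibody that sees both precursor and mature enzyme. For each lane, I will divide the mature signal by the sum of the two forms.

I will choose the earliest time at which that fraction levels off, and prepare the assay batch for that long at the same protein concentration.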